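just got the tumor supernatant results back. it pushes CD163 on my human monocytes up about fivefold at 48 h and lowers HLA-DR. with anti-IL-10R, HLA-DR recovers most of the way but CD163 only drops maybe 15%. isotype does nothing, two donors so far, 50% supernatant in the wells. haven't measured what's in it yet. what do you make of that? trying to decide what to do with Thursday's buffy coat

IL-10 seems to drive most of the HLA-DR loss, though two donors is preliminary. It could still drive CD163 too. If CD163 saturates at much less IL-10, signal escaping the block could keep it high while HLA-DR recovers.

On Thursday, test that first. Run tenfold IL-10 dilutions from 10 ng/ml to 1 pg/ml, reading both markers. Then try anti-IL-10R at one, three and ten times your dose, with matched isotype, against supernatant and 10 ng/ml IL-10. Preblock for 30 minutes and include 50% unconditioned tumor medium. If CD163 returns to baseline with IL-10 but stays high with supernatant, that points to another driver. If it stays high in both, IL-10 isn't excluded.

My next bet is IL-6, then M-CSF. Cells permitting, add tocilizumab and anti-M-CSF, each around 10 µg/ml, alone, with anti-IL-10R, and all three together. If the tumor medium contains hydrocortisone or dexamethasone, both strong CD163 inducers, add 1 µM mifepristone.

If you can, measure IL-6, M-CSF and IL-10 beforehand to trim that list and check your IL-10 control covers the supernatant's level. Freeze spare monocytes so you can follow up in the same donor.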